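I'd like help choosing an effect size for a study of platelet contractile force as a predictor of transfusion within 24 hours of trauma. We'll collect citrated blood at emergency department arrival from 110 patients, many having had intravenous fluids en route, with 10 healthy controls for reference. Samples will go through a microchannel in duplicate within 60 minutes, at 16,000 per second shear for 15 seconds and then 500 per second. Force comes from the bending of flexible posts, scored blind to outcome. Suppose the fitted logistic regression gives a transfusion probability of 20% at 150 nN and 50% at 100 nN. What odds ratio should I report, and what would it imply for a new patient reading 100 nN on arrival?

The detail that stands out is the intravenous fluid given before sampling. Dilution lowers platelet count and haematocrit, which can produce smaller aggregates and lower force, and sicker patients tend to receive more fluid. That would matter if you were claiming that an intrinsic platelet defect causes the need for transfusion. Your aim, though, is prediction from an arrival sample. New patients will also have received fluids, so any dilution is part of the information the reading carries, and it does not invalidate the odds ratio.

At 150 nN, the odds of transfusion are 0.20/0.80 = 0.25. At 100 nN, they are 0.50/0.50 = 1. You should therefore report an odds ratio of 4.0 per 50 nN decrease in force, with its 95% confidence interval. With force entered as a linear term, this is equivalent to about 1.32 per 10 nN decrease, or 0.76 per 10 nN increase. The underlying coefficient is about −0.028 per nN. Always state the increment and direction, because the odds ratio cannot be interpreted without them.

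A new patient reading 100 nN has an estimated 50% probability of transfusion within 24 hours, provided they come from a similar trauma population with similar transfusion practice and are tested by the same protocol. Compared with a patient reading 150 nN, that is four times the odds, 2.5 times the risk and an absolute increase of 30 percentage points. Because transfusion is common here, describing this as “four times as likely” would overstate it.

Fit the model to the 110 patients, using each patient's mean of the duplicates, and keep the healthy controls as a descriptive reference. The confidence intervals for both the odds ratio and the 50% prediction will come from that fit, and their width will depend largely on how many patients are transfused.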